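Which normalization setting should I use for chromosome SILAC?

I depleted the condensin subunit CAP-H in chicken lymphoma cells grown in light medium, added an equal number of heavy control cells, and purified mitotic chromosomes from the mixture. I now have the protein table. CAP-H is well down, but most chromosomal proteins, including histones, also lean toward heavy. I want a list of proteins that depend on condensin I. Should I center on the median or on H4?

Neither setting can be trusted to fix this sample. I would repeat the experiment, isolating the two populations separately and mixing equal amounts of chromosomal DNA.

When histones shift along with most other chromosomal proteins, you probably recovered fewer mutant chromosomes. Removing condensin seems to make them break during purification, and the shortfall can approach half even with controls in the same tube. Proteins that merely travel through the gradient with them need not show that shortfall. A single scaling factor could therefore straighten out your histones while turning background into apparent hits.

For the repeat, find a depletion period that leaves you with around 80% mitotic cells, even if some CAP-H persists. Otherwise nuclei will contaminate the preparation. Scale up the mutant culture to allow for losses. Carry out roughly three isolations for each label, all handled alike, and collect them into one light pool and one heavy pool.

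Next, read both pools against a PicoGreen standard curve, within its linear portion, while they are still free of SDS. Let the pool with less DNA set your target mass m. From each, pipette m divided by its DNA concentration, and put the two portions through all remaining steps together.

Inspect the raw light/heavy ratios, R, before normalizing. All four core histones should sit close to one. If so, log2(R_protein/R_H4) removes the leftover mixing error, and partners such as CAP-D2 and CAP-G should stand out as reduced. If not, recheck the DNA readings and allow that the histone difference could be real.

The case for fragility rests on indirect evidence from SMC2 depletion in one line, so test it for CAP-H. Less DNA per mitotic cell with unchanged micrococcal nuclease ladder spacing would support poor recovery. Separate preparations also add noise, so replicate subtle hits with fresh pools. Verify the important ones by microscopy in whole cells, because you are sampling only the chromosomes that held together.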